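**Handout: When cultures change composition**

If an alteration holds cells back, continued growth enriches those without it. The culture gradually stops matching its label.

Hamster cell mutants lacking the surface sugar heparan sulfate show how far replacement can go. They serve as negative controls for binding, yet sugar-producing cells can overrun a stock within weeks. Where these cells come from is unknown, but they make mutant and parent bind alike, concealing the sugar's importance.

**Exercise**

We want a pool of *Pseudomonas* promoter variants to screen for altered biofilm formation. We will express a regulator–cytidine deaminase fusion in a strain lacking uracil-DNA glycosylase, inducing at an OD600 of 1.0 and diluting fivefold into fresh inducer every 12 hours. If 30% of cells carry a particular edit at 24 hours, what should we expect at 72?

**Solution**

Inheritance suggests about 66%, with 30% of the remaining cells converted daily. That calculation assumes that all cells multiply equally. However, the edited bacteria, like the sugarless mutants, share a flask with cells that could replace them, and changes in promoters can be costly. Even a harmless edit suffers if its carriers have damaging ones elsewhere.

Four passages allow about nine generations. For illustration, with no new editing, a 20% growth deficit multiplies the odds of being edited by 2^(−0.2 × 9), turning 30% into 11%. Waiting could impoverish the pool.

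Be prepared, then, for less than 30%. Bulk editing can reach its maximum near 24 hours and fall despite further induction, probably through such competition. The timing and loss have to be measured. Freeze viable stocks at 12, 24, 48 and 72 hours, Sanger sequence several known targets from each, and screen the most edited stock.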